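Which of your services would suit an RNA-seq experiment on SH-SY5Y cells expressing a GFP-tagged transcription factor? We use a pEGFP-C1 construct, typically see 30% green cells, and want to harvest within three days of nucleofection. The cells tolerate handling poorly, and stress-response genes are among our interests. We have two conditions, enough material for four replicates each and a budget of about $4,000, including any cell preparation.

I'm an AI assistant and don't offer laboratory services, but what I'd request from a core or vendor is standard bulk, stranded poly(A) RNA-seq on all eight samples, at about 30 million read pairs each. Allow roughly $1,600 to $2,800 for libraries and sequencing, subject to quotes.

I'd spend another $500 to $800 on gentle GFP sorting. With 30% positive cells, a twofold induction appears as only 1.3-fold in the mixture, and repression is harder still to see. Sorting can induce stress genes, but a short, cold procedure applied equally to both conditions limits the problem.

- Harvest at 48 to 72 hours, so the acute nucleofection response has subsided.
- Detach briefly with Accutase, keep the cells cold, and add a viability dye.
- Use a 100 or 130 µm nozzle at low pressure, collecting about 50,000 cells directly into a lysis reagent made for liquid samples, such as TRIzol LS.
- Use a GFP control, ideally nuclear, with matching brightness gates. Exclude the brightest cells, where overexpression artifacts are likeliest.
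- Make each replicate an independent nucleofection, and alternate conditions during sorting.
- Treat the RNA with DNase to remove plasmid, aim for a RIN of 8 or above, and confirm the provider's minimum input.

Before committing, run a small qPCR pilot comparing cells lysed in the dish with cells passed through the sorter without GFP selection. Measure FOS, ATF3, HSPA1A, DDIT3 and your own stress genes of interest.

If handling shifts those substantially, lyse directly in the dish and sequence unsorted cells, accepting that you'll mainly detect strongly induced targets. If you need subtle stress effects and can relax the timing, an inducible lentiviral pool avoids both nucleofection and sorting at harvest. Single-cell sequencing would still require dissociation and probably exceed your budget.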